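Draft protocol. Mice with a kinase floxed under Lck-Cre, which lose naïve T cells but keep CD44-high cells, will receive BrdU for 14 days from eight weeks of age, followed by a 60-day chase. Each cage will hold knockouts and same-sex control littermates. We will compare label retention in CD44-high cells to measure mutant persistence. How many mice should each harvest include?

Comments. Cage effects usually dominate such discussions, but mixed housing balances them here. Sample size depends first on whether the enduring cells are the altered ones. When altered cells fail, a few unaltered neighbours can restock the tissue, and replication only measures the wrong cells more precisely.

CD4-Cre escapees can fill CD44-high subsets even in young mice. With your driver and gene this is a suspicion, but it would mean attributing the turnover of kinase-sufficient cells to mutants. Before fixing numbers:

1. Sort naïve, CD62L−CD44+ and CD62L+CD44+ cells of both CD4 and CD8 lineages from pilot mice matching the first and last harvest ages.
2. Distinguish floxed from deleted alleles by genomic PCR, quantifying mixtures by qPCR.
3. Calculate group sizes from the variability of subsets with confirmed deletion.
4. Report any undeleted CD44-high population as replacement of lost mutants, and omit it from estimates of mutant memory persistence.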